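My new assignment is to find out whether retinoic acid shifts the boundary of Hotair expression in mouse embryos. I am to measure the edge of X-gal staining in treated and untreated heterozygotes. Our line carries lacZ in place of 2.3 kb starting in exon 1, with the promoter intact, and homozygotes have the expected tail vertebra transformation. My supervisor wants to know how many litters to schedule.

Blue appears only where the engineered allele makes enzyme, whereas the vertebral phenotype requires only disrupting the locus. Our near-complete replacement is a known reporter failure despite its promoter, so I expect no boundary to measure. The faithful allele starts in exon 2 and deletes less.

Before scheduling treatments, I will stain about five day 12.5 heterozygotes beside wild types and a proven lacZ line, and check wild-type RNA. I will budget litters for in situ hybridization or the exon 2 allele, reserving our surer null for phenotyping.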